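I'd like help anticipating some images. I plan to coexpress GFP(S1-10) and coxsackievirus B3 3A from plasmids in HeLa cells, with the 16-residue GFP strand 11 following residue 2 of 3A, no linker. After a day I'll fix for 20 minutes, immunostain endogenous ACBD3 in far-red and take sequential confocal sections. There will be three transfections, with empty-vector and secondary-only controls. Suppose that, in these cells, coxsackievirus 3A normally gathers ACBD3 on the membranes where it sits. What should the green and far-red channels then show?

The detail to notice is the position of strand 11, because the assembled GFP is roughly three times the mass of 3A and could, in the wrong place, cover a binding site. After residue 2, however, it sits at the tip of the flexible, cytosolic N-terminus. The ACBD3 GOLD domain binds farther along 3A, and the membrane anchor lies near the C-terminus. The flexible stretch acts as a natural spacer even without a linker, so I would expect recruitment to be preserved.

The green channel should show perinuclear patches and scattered cytoplasmic puncta, perhaps with some ER-like network, in cells that received both plasmids. Since 3A blocks ER-to-Golgi traffic and disassembles the Golgi, these structures will often be more dispersed than a normal Golgi ribbon. Unpaired GFP(S1-10) will be essentially dark.

The far-red channel should show ACBD3 concentrated on those same structures, giving strong overlap in single sections, with some faint cytoplasmic staining remaining. Empty-vector cells should have no green structures and should show ACBD3 in a compact Golgi pattern beside the nucleus. Secondary-only samples should have only background far-red signal. An occasional nongreen cell may have dispersed ACBD3 because it received only the 3A plasmid.

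The most telling feature will be ACBD3 following the green signal onto scattered puncta, since it already occupies the Golgi without 3A. Line profiles across those puncta should show coincident peaks in all three transfections.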